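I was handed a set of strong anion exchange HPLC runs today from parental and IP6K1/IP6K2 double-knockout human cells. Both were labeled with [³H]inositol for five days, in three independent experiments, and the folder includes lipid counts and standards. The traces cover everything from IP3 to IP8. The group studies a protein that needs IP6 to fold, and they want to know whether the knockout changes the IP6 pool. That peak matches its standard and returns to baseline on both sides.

Does anything here need more than routine integration? With these genotypes, I would be wary if the question concerned 5PP-IP4. That small peak appears to contain a second, unidentified species that persists without IP6 kinases. A minor IP5 peak just ahead of it can also rise in the knockout and hide its decline when the two are pooled.

But the requested quantity is IP6. It elutes after both minor peaks and is fully resolved in these runs, so neither contributes to my window. I can take the entire peak as it stands.

I will subtract counter background, sum the IP6 fractions and divide by each sample's lipid counts to allow for differences in cell material and labeling. Then I will divide each knockout value by the parental value from the same experiment. I will report all three ratios with their mean and a confidence interval. A ratio close to one with a narrow interval would mean that the labeled IP6 pool is essentially preserved, and no further correction is called for.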